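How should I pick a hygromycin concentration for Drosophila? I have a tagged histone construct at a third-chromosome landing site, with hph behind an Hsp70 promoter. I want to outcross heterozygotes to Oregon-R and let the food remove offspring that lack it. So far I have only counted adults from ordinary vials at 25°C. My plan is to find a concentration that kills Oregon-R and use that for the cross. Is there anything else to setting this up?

Yes, plan to heat shock the developing flies. The dose that kills Oregon-R may also kill your carriers, because Hsp70 leak at 25°C can be inadequate for hph even where it supports G418, puromycin or blasticidin selection. Backing off the drug invites escapers. Work out induction and dose together.

1. Let vials with 8 mL of food dry overnight. Poke roughly 20 holes three-quarters deep, add 160 µL of aqueous drug at 50 times the final concentration, and leave them for 48 hours.
2. Cover a range of doses plus vehicle alone. At each, test your cross and Oregon-R alone, both with and without heat, using four vials per combination.
3. Start each vial with three pairs at 25°C on day 0.
4. After 24 hours, stand the heat-treated vials in 37°C water for 30 minutes, then return them to 25°C. Immerse only three-quarters of the vial, which warms eggs and larvae while helping the parents survive.
5. Do the same on days 3, 5 and 7, then discard the parents from all vials. Count emerging adults through day 21.
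6. Divide each drug count by the vehicle count for the same cross and heat treatment, so that losses from heat are not blamed on the drug.
7. Use the lowest dose at which no Oregon-R survive and your cross stays close to 50%. Every survivor should be a carrier by PCR. A figure far below 50% points to too little induction or too much drug.

Keep the unheated arm, because the evidence for hph comes from one cassette at one site. A strongly expressed insertion might manage without induction, while heterozygotes may be less protected than a homozygous stock. The schedule is workable but is not a proven optimum. If heat would confound your experiment and you can change markers, choose nptII with G418.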